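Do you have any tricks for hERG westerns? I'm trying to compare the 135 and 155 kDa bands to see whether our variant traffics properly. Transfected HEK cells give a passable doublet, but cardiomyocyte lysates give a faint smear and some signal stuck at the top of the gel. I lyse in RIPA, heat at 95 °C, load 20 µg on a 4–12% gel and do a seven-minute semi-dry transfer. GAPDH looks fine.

Stop boiling the samples first. hERG aggregates at 95 °C, which would explain the signal at the top of the gel. Low endogenous expression and incomplete transfer probably account for the faintness, and GAPDH won't reveal either.

1. Lyse fresh cells on ice with protease inhibitors, shear the DNA and clear the lysate. Warm in sample buffer with 50 to 100 mM DTT at 37 °C for 30 minutes.
2. Load 40 to 60 µg on a 3–8% Tris-acetate or 7% gel, and run it long to separate the bands.
3. Wet transfer to PVDF overnight at 30 V and 4 °C, with 10% methanol and about 0.02% SDS.
4. Incubate overnight with a C-terminal antibody and use a sensitive substrate. Include a little transfected HEK lysate and an untransfected control.

For a quick test, run one fresh lysate boiled and unboiled side by side, then Coomassie stain the transferred gel to see what stayed behind. If it's still faint, prepare a crude membrane fraction or immunoprecipitate from 0.5 to 1 mg of lysate.

Quantify the 155 kDa band as a fraction of both bands on unsaturated exposures. Extra bands around 80 to 95 kDa may be hERG1b. To confirm a trafficking defect, see whether 24 hours at 27 °C restores the mature band in HEK cells, although not every variant is rescuable.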